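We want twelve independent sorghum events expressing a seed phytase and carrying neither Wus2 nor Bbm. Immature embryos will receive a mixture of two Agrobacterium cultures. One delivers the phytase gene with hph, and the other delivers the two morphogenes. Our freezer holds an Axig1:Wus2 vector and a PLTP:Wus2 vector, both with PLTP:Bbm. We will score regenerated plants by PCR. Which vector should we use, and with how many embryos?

Choose PLTP:Wus2, because the cells you want cannot make their own transgenic WUS. This follows from what each cell receives.

Cells without the phytase T-DNA mostly die on hygromycin. Cells with both T-DNAs may regenerate, but plants that retain the morphogenes are discarded. That leaves phytase-only cells, which need stimulation from a neighbour. A 9:1 mixture of trait to morphogene culture favours this class.

The useful yield per embryo is therefore roughly r = n × p × s. Here n counts cells with only the trait integrated, p is the fraction receiving enough WUS to form an embryo, and s is the fraction of those surviving to become plants.

Early fluorescence says nothing about p. Weak Axig1 can supply the producing cell while leaving p near zero, and extra embryos cannot rescue that product. Strong PLTP should raise p. Direct evidence is limited, so test both vectors side by side if you need confirmation.

Finally, embryos required = events ÷ r. Provisionally taking r as 0.10 gives 120, or 240 with a twofold margin. Confirm independence by T-DNA junction PCR.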